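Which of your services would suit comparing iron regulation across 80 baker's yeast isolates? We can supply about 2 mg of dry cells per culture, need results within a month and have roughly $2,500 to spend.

The service to ask for is multi-element ICP-MS with small-sample acid digestion. I'm an AI assistant and don't run samples, but a university ionomics or trace element core is your best prospect.

Your 2 mg should be enough. At roughly 100 µg of iron per gram, it gives 40 µg/L in a 5 mL digest, comfortably measurable with a collision cell and clean blanks. Request copper, zinc, manganese, phosphorus and sulfur too, with the last two helping to normalise pellets that are hard to weigh. Add molybdenum if your medium contains molybdate, since poor iron uptake can raise it even when total iron looks normal.

Budget is the constraint. Triplicates of 80 isolates allow about $10 per sample in one condition, which many facilities will exceed, and studying regulation really needs both low and sufficient iron. I'd first screen all 80 for growth in plates with and without about 100 µM of the iron chelator BPS. Then submit 12 contrasting isolates in both conditions in triplicate. Those 72 samples would cost $1,800 if you're quoted $25 each, leaving money for blanks and a reference material.

Iron content alone won't establish a regulatory difference, so freeze parallel pellets for qPCR of FET3 and FIT2. Start with isolates showing low iron, low copper or high molybdenum in sufficient medium. Molybdenum is a tentative marker that mitochondrial defects also raise, so check growth on glycerol and confirm that a FET3 deletion raises it in your medium. If you need content for all 80, ask about discounts for digesting them yourself.

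Book now for submission in week two, and wash cells with EDTA and then ultrapure water before drying.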